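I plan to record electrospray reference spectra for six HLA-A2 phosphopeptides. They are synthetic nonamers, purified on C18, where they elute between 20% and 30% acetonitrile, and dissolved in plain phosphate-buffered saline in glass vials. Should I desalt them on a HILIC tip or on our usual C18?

Use your purification history to decide. A cleanup misleads when it collects substances that then interfere with detection, but those substances must be present to begin with. In HLA peptides from cell lysates, C18 can carry over detergents and polymers that probably suppress ionization, and lose hydrophilic peptides. Those preparations call for HILIC, with nuclease and magnesium to protect an enrichment capillary, and 15-minute esterification rounds.

Your peptides have only salt for company, which C18 removes well, and you already know that they bind to it. Go ahead with C18. Acidify, load the equilibrated tip, wash with 0.1% trifluoroacetic acid, and elute in 50% acetonitrile. Then dry, redissolve in 0.1% formic acid and record your spectra.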